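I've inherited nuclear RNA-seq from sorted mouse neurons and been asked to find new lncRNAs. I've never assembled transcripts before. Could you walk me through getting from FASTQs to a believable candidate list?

I'd use HISAT2 and StringTie, then filter hard, because nuclear RNA is rich in unspliced pre-mRNA that assembles into convincing false lncRNAs.

First establish strandedness with RSeQC on a trial alignment, and find out whether the libraries were poly(A) selected or rRNA depleted. If they're unstranded, stick to intergenic candidates. Trim with fastp and align to GRCm39 using --dta and the correct strand setting.

Before assembly, run EASTR on each BAM and the guide annotation. HISAT2 can split unspliced reads between nearby repeat copies, especially in intron-rich libraries, inventing introns that pass the motif and read filters below. EASTR removes these probable artifacts by flank similarity and copy number. Check that removals are mostly unannotated, and don't reject candidates for repeat overlap alone.

Assemble each sample with StringTie, guided by the latest GENCODE annotation, combine with stringtie --merge, and requantify with -e.

Run gffcompare and keep classes u (intergenic) and x (antisense). Require more than 200 bases, at least two exons, canonical junctions with five or more reads, and roughly 0.5 to 1 TPM in most replicates of a group. Set single-exon and intronic transcripts aside unless they have independent evidence of their own promoter. Remove likely coding sequences with CPAT's mouse model and a Pfam search, along with pseudogene matches.

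Next, discard anything joined by continuous coverage to a same-strand neighbor. Neurons have very long 3' UTRs, and these and readthrough are your main impostors. Favor candidates with a CAGE or H3K4me3 peak at the start, and check novelty against RefSeq and NONCODE.

Finally, inspect your best twenty in IGV and confirm several by RT-PCR with no-RT controls. Known nuclear lncRNAs such as Meg3 and Miat make useful checks on your filters.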